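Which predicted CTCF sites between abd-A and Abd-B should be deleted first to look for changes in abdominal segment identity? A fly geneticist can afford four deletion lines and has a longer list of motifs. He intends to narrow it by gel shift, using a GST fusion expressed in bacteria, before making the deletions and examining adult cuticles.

Most people would begin with the 11 zinc fingers, since these bind DNA. Yet they shift only some of the Bithorax sites that full-length CTCF shifts at equal mass. Their negatives can therefore include real binding sites, even beside a successful positive control, and so cannot justify dropping a deletion. Hence he should assay every motif, including earlier fingers-only failures, with full-length GST-CTCF, starting at 0.2 μg, alongside known-site, unrelated-probe and GST-only controls. Because shifts establish binding only in vitro, he should follow with chromatin immunoprecipitation and pick his four deletions from sites that pass both tests.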